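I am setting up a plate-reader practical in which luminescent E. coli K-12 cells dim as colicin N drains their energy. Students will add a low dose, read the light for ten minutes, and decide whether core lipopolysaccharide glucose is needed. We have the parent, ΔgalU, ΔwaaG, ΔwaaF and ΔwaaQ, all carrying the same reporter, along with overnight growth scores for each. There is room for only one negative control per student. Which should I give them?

Most people would pick any glucose-pathway mutant with reduced sensitivity overnight, such as ΔgalU. However, GalU only supplies UDP-glucose, and its deletion can be leaky. With about a million lipopolysaccharide molecules per cell, even a small glucosylated remainder could serve a low dose. Your students might wrongly decide that glucose is unnecessary.

Start with ΔwaaF, which blocks the core before glucose is attached. Use ΔwaaG, which lacks the glucose transferase itself, as the test strain. Treat ΔgalU and the branch mutant ΔwaaQ as possible responders.

Before the class, run every strain with and without colicin at the planned dose and duration, using three independent cultures. Normalise each trace to its light level at addition, subtract the untreated trace, and divide the initial slope by the parent's. Accept a negative control only if its treated and untreated traces match.

These expectations come from potassium efflux, so your luminescence pilot must decide. Growth scores cannot substitute for it, because they can both hide a reduced early response and show inhibition where no early response occurs.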